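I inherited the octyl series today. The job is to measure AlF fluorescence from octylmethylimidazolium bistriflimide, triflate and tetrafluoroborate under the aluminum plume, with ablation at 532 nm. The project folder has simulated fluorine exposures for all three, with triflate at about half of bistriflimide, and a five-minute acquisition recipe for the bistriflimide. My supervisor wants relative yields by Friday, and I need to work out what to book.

My first thought is half the exposure, half the signal. But that assumes fluorine yields AlF equally well whichever anion carries it, and the anion can shift the yield more than tenfold. Shared CF₃ groups don't protect me. I need a measured response for each anion.

I'll pencil in ratios to bistriflimide of r = 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. So tetrafluoroborate needs about the usual five minutes, and triflate decides the booking. At r = 0.07, the multiplier is 1/r, about 14, if signal shot noise dominates. It is 1/r², about 200, if background dominates. That means 70 minutes or 17 hours, so I must look at the background first.

I'll start at high fluence, around 42 J/cm², and alternate with bistriflimide at that setting. I'll integrate over ablation–probe delay, stopping before wall-scattered AlF returns.

My starting ratios cover only two cations on one machine, so tomorrow's pilot will replace them. If anything is unexpectedly faint, I'll try another supplier's liquid, verified by proton and fluorine NMR.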